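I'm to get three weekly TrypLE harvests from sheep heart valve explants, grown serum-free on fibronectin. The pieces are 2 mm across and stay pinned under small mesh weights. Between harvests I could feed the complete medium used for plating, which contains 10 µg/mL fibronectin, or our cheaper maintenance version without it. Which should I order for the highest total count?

Washing away the pieces is the obvious fear, but the mesh holds them. Nothing protects the coating, though, and it meets every digestion. Procedures that pull things apart also break weak contacts they weren't aimed at. A cross-linked protein complex can split on a native gel despite being whole in solution, possibly because electrophoresis finishes off a weakened joint.

My weak joint is between coating and plastic. With the cheaper medium I could get poor later harvests and blame the valves.

In serum-free atrial cultures, even brief TrypLE can leave emerging cells unable to grip, probably by removing fibronectin. I'll therefore order the complete medium and restore 10 µg/mL after each collection, once the enzyme is rinsed out. Valves may behave differently, so I'll run a few matched dishes on the cheaper version and compare second-to-first harvest ratios before economising.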